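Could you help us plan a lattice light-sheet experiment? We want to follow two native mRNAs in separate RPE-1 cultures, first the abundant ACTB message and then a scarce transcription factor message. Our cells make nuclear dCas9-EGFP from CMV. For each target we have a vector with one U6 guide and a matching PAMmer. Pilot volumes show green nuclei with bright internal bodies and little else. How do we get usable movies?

Change the balance of guide to protein before adjusting the microscope. Those bodies are probably nucleoli holding unloaded dCas9. One cassette can leave even ACTB invisible, and longer exposures will also brighten leaked protein.

1. Build six tandem ACTB cassettes, each containing a U6 promoter, the same spacer, a scaffold and a Pol III terminator. This matters most, and an optimized scaffold may not replace it. Add a separate CMV-mCherry marker with a polyadenylation signal.

2. Use Gibson assembly with unique linkers, grow the plasmid in a recombination-deficient strain, and verify the cassette count. Make one-copy, three-copy and copy-matched non-targeting versions too.

3. Move to Tet-On dCas9 if you can, since it gives less background. Start near 1 µg/mL doxycycline 12 hours before transfection. Adjust until guide-free cells have visible nuclei and dark cytoplasm.

4. Deliver plasmid and PAMmer, because guide alone relocates only part of the signal. Image about 24 hours later.

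5. For about 100 mCherry-positive cells per condition, compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). It should increase with cassette number and exceed the controls. If nucleoli stay bright, revisit guide supply before the spacer.

6. If the scarce message remains dim, use inducible dCas9 with 24 SunTag epitopes and scFv-sfGFP, both nuclear-localized. Target three sites, each with two cassettes and its own PAMmer, to recruit up to 72 fluorophores.

7. Verify colocalization with smFISH. Check that a PAM-proximal mismatch weakens labeling, since distal ones may be tolerated, and that target RNA and protein levels are unchanged.

The evidence rests mainly on abundant transcripts in U2OS cells, and six is not a proven optimum. Let your own copy series decide.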